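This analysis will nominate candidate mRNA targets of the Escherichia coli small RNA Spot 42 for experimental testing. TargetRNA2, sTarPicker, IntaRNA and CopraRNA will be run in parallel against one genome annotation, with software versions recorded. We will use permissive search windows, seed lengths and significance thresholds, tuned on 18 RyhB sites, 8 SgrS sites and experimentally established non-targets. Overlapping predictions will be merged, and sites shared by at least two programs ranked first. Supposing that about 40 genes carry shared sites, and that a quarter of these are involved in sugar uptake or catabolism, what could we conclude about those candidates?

The first thing to consider is whether settings tuned on RyhB and SgrS transfer to Spot 42. These methods work best for small RNAs that pair through short, accessible seeds, usually near a target's translation start, and CopraRNA also needs conserved homologues in related genomes. Spot 42 fits well. Like your two training RNAs, it is an Hfq-dependent enterobacterial regulator, and it has conserved, largely unpaired targeting regions. It uses several such regions, so the tuning could miss some sites, but permissive seeds and windows limit that loss. It would take a substantially different pairing mechanism to invalidate the transfer.

Agreement between programs also deserves some care. They share assumptions about hybridisation and accessibility, and CopraRNA builds on IntaRNA, so two votes are not two independent confirmations. With permissive thresholds, a good many shared sites may be false. That would matter greatly if you were declaring targets, but here it mainly affects the order of testing.

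Finally, sugar genes are common in E. coli, so some would appear by chance. If they make up roughly 5 to 10 percent of the searched genes, you would expect two to four among 40, against your ten. The background would need to approach 15 percent or more for that excess to become unremarkable. Check it against your annotation, counting a site shared by neighbouring genes only once. SgrS is itself involved in sugar regulation, but tuning a few general thresholds is unlikely to teach the programs a preference for sugar genes.

You could conclude that you have a credible shortlist of about 40 candidates, with an apparent enrichment that fits Spot 42's established role in catabolite repression. The ten or so sugar genes are sensible ones to test first, especially those with conserved sites and support beyond the IntaRNA and CopraRNA pair. Each remains a prediction until reporter assays and compensatory mutations demonstrate direct regulation.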